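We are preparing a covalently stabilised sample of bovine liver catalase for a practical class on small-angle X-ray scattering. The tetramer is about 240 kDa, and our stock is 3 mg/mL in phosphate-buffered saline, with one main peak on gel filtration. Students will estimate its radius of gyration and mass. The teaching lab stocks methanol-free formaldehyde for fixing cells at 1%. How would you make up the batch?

Order BS³ for this job. Cell-strength formaldehyde can drive purified proteins into aggregates within ten minutes, which would push both student estimates upward. There is no assurance that a methanol-free grade avoids this. By contrast, scattering typically holds steady through an hour in 1-10 mM BS³, compared with roughly 20 minutes in 0.1% formaldehyde.

Your stock is fairly dilute, so reduce the usual 1 mM starting dose. Molar excess is reagent mM times protein kDa divided by protein mg/mL, so 0.3 mM provides a 24-fold excess.

Dissolve the powder at the last moment in your saline at pH 7.4. Treat small portions for 15, 30 and 45 minutes, ending each reaction with 20 mM Tris, pH 8. Find the earliest time that gives enough linked subunits on an SDS gel.

Dilute protein may aggregate less, but guidance at your concentration is limited. Before scaling up, compare buffer-subtracted curves of treated and untreated catalase, and require no gain below about q = 0.5 nm⁻¹. Use untreated enzyme for any activity demonstration, since BS³ can cost up to about half the activity.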